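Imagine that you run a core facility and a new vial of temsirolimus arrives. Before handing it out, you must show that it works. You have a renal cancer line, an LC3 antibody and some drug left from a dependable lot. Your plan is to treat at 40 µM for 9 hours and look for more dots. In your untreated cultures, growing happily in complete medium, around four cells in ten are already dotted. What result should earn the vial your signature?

Most of you will say more dots, and that answer could make you throw away good drug. Autophagy both creates and consumes LC3-II. Its level is roughly the formation rate divided by the clearance rate constant. Your dotted cultures suggest high basal flux, even in rich medium. If the drug boosts clearance more than formation, you will see less LC3 while more passes through the pathway.

So your first step matters most. Ask the dependable lot which way the signal moves, using your dose, time and medium at a constant subconfluent density. The evidence for a fall rests on one line at a high dose, and other cells, doses or earlier samples may give a rise.

Second, set up vehicle, drug, 40 µM chloroquine, and drug plus chloroquine for each lot. Chloroquine blocks lysosomal degradation, so it should prevent a fall caused by clearance. Watch viability, because the combination can kill by 18 hours.

Third, fix in methanol, count at least 200 cells per condition, and report the percentage with more than 20 puncta.

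Fourth, blot LC3-II against actin and phospho-S6 against total S6. Read phosphorylation without chloroquine, which can partly restore it.

Fifth, take your limits from treated-to-vehicle ratios in at least three independent reference runs. There is no universal cutoff.

If the reference clears LC3, sign when both LC3 measures fall below vehicle and within those limits, chloroquine prevents the fall, and phospho-S6 is lost. A flat or rising signal then means quarantine and retesting. If the reference fails, or chloroquine alone accumulates nothing, the run is invalid.

To claim increased formation as well, you need more LC3-II with the combination than with chloroquine alone. Use the blot, because the punctate percentage saturates. Finally, passing at a saturating dose shows activity. Potency takes a dilution series with a phosphorylation readout.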